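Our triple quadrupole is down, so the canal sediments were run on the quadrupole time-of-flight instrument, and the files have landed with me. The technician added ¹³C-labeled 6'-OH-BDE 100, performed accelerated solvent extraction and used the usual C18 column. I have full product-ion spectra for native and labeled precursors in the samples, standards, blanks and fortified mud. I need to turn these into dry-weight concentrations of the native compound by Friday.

A quick table built on one peak would understate recovery and might call contaminated mud clean. Extraction encourages both analyte and label to convert to an unidentified, slightly earlier OH-pentaBDE. Changing detectors cannot undo that, and accurate mass cannot distinguish isomers.

My first job is to extract quantifying and confirming fragment traces, then compare fortified mud with a standard to learn the spacing. I'll position both windows from the ¹³C trace, file by file. I'll keep only native signals that line up with those peaks and show the confirming fragment, checking the early position even where the parent is missing.

Next I add parent and product areas within each channel and divide the native total by the labeled total, including for standards and blanks. The rebuilt curve gives an amount ratio, which I multiply by label added and divide by dry mass.

Equal response is only an assumption. I should compare product shares across channels, mark product-only detections and report native spike recovery, because correction may remain incomplete.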